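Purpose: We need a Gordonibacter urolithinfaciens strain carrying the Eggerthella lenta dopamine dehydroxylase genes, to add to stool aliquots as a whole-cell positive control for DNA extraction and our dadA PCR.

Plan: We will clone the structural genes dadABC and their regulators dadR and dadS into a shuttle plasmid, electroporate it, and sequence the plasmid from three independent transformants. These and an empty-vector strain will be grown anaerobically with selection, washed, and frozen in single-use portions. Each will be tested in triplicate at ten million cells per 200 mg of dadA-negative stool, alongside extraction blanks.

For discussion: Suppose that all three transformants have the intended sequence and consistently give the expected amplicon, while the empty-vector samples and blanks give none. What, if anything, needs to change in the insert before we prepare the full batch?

Our control has to carry the dadA target inside a cell that must be broken open before PCR can detect it. Making active dopamine dehydroxylase would be more demanding, since that involves expression, cofactor assembly and enzyme maturation. None of those steps affects whether the DNA serves as a template, so we have no reason to add accessory genes or alter the regulators.

A rearranged insert or damaged primer site would matter, but sequencing and consistent amplification from three independent transformants rule those out. Gordonibacter has related enzymes whose genes might conceivably cross-react, yet the empty-vector samples show that neither the host nor the stool gives our product. The clean blanks argue against reagent contamination. Washing limits free plasmid, and we tested frozen portions in stool, so the results already cover the material as we will use it. Growth under selection also leaves little opportunity for plasmid loss.

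The number of cells sets what a positive result means. Ten million cells, each potentially carrying several plasmids, could still give a strong band after a partial loss of DNA, because endpoint PCR levels off. We should therefore read the band as showing that extraction and amplification worked at that input, without inferring a detection limit. That is the job we set for this control, and changing the insert would not improve it.

We can be confident that nothing in the insert needs to change. We should go ahead and prepare the full batch from one of the verified transformants.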